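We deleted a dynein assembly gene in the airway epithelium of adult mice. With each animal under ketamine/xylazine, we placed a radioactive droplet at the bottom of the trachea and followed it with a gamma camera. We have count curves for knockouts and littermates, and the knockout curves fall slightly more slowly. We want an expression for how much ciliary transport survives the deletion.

Dividing these slopes could make complete ciliary failure look mild, because exhaled air also drives mucus mouthward, even under anesthesia.

Write the clearance rate as R = C + A(C, b), where C is ciliary transport and A is the extra transport from breathing, b. With healthy cilia, A is small. With C = 0, A can reach roughly four fifths of normal clearance. Since A depends on C, no constant background can be subtracted. However, A(C, 0) = 0, so stopping breathing gives R = C.

Therefore, euthanize both genotypes by ketamine/xylazine overdose, confirm death, and proceed immediately, while cilia still work. Keep bodies horizontal at 37°C and place alignment markers. Deposit about 150 nL of technetium-99m sulfur colloid near the bifurcation, then start a 15-minute recording within 30 seconds.

Fit 100 × (1 − remaining counts/initial counts) over roughly the first five minutes. Retained transport is 100 × knockout slope/littermate slope.

Laboratories report mixed results, so verify that euthanized controls approach their live rate and that euthanized mice with known immotile cilia barely clear.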